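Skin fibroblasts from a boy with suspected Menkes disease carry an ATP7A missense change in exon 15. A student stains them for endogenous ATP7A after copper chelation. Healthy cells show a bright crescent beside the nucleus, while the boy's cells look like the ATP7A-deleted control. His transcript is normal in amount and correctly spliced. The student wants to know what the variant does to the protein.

**Does the blank image demonstrate degradation?**
No. Endogenous ATP7A is visible mainly because it concentrates in the trans-Golgi network. The same amount spread through the cell can look like background.

**What should the student suspect first?**
With normal RNA, failed Golgi localisation is the better provisional explanation, although the evidence comes from few lines.

**Which experiment decides it?**
The student should run a Western blot beside healthy and deleted cells. A normal band means the protein is present but fails to concentrate. A weak or absent band points towards instability.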